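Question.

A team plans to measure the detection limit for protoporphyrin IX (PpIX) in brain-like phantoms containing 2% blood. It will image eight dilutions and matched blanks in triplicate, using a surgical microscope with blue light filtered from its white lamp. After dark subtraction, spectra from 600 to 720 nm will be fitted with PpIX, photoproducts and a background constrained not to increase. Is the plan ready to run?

Model answer. One part of the model has its behaviour decided before any data arrive. When data disobey such a rule, the fit bends its other terms to compensate, often inconspicuously. For example, an uptake curve for pollutants entering plastic, if forced through zero, accommodates a rapid initial burst by exaggerating its rate constant.

Here the rule is that the background cannot increase, and the terms that bend are the fluorophore amplitudes. White light leaks through the excitation filter and reflects from the phantom. It grows with wavelength, survives dark subtraction and can exceed autofluorescence. The fit will then be less certain and will probably read weak PpIX low, making the instrument appear less sensitive than it is. Triplicates would all share the error.

The analysis needs changing first. Use the background b₀ + b₁(λ − 660)/60, allowing b₁ either sign and leaving b₀ free. Keep fluorophore amplitudes nonnegative. Examine the blank residuals, adding curvature only if systematic structure remains. Count pixels as positive when PpIX exceeds their individual 99.99% confidence half-widths, and validate the limit by requiring a contrast-to-noise ratio above three against the matched blanks.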